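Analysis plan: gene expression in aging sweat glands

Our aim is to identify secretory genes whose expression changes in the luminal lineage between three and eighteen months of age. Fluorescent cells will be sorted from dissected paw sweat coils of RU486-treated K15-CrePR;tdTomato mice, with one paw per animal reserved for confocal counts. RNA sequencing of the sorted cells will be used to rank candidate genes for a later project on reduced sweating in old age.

Both cohorts will receive RU486 daily on postnatal days 5–9 only, then age until harvest. K15 activity apparently spreads with maturity, so even two-day adult induction would add myoepithelial cells, letting differences in cell mixture pass for gene regulation.

Sequencing will proceed only if myoepithelial cells make up almost none of the labeled coil cells at day 22 and harvest, and luminal labeling clearly exceeds vehicle controls. Since laboratories report inconsistent selectivity, the analyst must first verify the age effect against an adult-induced tdTomato pilot.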